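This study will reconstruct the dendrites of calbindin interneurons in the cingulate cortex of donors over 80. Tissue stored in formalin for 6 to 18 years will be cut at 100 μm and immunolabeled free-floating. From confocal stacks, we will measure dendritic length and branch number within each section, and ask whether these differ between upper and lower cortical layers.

Tracing will begin only after we have confirmed labeling in the middle of the sections. A single 72-hour incubation leaves some antibodies faint or confined to the surface in long-fixed human brain, which would make dendrites appear to end early. Repeated primary rounds improve depth of labeling without antigen retrieval or clearing.

Sections in PBS will first receive 18–24 hours under a 30-watt ultraviolet lamp to reduce autofluorescence. They will then have three 72-hour incubations at 4 °C, each in fresh calbindin antibody at its ordinary 1:250 dilution in PBS, 0.3% Triton X-100 and 2% horse serum. Washing and two 2-hour secondary rounds will follow. This regimen gives labeling as deep as 100 μm, although a shorter one might serve equally well.

On spare sections, we will check dendrite visibility at the surface and mid-depth against a no-primary control imaged identically. No donor will be excluded on the strength of one incubation. We will reserve nine days and three antibody doses for each batch's primary staining.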